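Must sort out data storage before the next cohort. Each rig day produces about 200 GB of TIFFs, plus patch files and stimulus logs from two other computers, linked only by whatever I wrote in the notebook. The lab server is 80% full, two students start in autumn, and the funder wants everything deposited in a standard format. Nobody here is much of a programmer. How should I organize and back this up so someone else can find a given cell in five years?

Give every cell a permanent ID, keep each day's files together, and convert to Neurodata Without Borders (NWB) for deposit.

1. Get storage first. At 100 rig days a year, you'll need 20 TB annually per copy. Ask IT for managed space, or buy an expandable NAS with about 60 TB usable.
2. Keep three copies, including one off site, with automatic nightly backups and snapshots. RAID doesn't count as a copy. Test a restore quarterly.
3. Use IDs such as 20250614_m012_c03 in filenames on all three computers. Give each session folder imaging, ephys and stimulus subfolders, plus a notebook scan. Make raw data read-only and keep analysis separate.
4. Maintain one shared spreadsheet with a row per recording, listing cell ID, animal, genotype, age, sex, cell type, stimulus, drugs, quality and all three file paths. Fill it in at the rig.
5. Synchronize the computer clocks, and record imaging and stimulus triggers on spare patch channels so that the files can be aligned.
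6. Confirm that the funder accepts NWB, then try one session in NWB GUIDE, which needs no coding. Custom stimulus logs may need a programmer's help. DANDI hosts NWB data free.

Start with new data and backfill only what you'll publish. Before autumn, ask a colleague to find one cell using only the spreadsheet, and fix whatever stumps them.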